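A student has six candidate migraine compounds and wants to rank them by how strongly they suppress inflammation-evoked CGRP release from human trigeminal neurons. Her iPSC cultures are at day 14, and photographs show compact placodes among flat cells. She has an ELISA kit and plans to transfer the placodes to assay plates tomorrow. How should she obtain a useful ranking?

**1. Where does the signal in this assay come from?**

It comes from peptidergic neurons, whose fate appears to be sustained by the flat cells around the placodes. Placodes transferred alone lose CGRP as they mature, leaving almost no evoked release for a compound to suppress.

**2. How should she prepare the plates?**

Around day 15, she should dissociate the entire culture with Accutase, flat cells included, and seed 200,000 total cells/cm² on Matrigel. The medium should contain N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Testing waits until at least day 55.

**3. When can she trust a ranking?**

The method has little replication, so she must first validate her line. Inflammatory soup for 24 hours should raise CGRP severalfold over vehicle, and 10 µM sumatriptan, given one hour before and throughout, should suppress that rise. With forskolin matched across wells, she can then rank compounds by fractional inhibition: (soup − soup with compound) / (soup − vehicle).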